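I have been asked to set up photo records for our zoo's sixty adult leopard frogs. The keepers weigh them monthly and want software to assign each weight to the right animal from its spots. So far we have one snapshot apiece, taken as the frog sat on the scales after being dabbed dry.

I'll need new pictures. Dabbing reduces shine, but ridges and muscles still throw shadows that software can confuse with spots, even away from direct light. Shallow, clean water should subdue both, so I'll photograph each frog briefly immersed. Sitting hides the leg spots and swimming keeps rearranging them, so a keeper must hold the ankles and ease the legs back the same way each month, never twisted or taut. I haven't seen this validated for leopard frogs, so I'll first check that known individuals match themselves.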